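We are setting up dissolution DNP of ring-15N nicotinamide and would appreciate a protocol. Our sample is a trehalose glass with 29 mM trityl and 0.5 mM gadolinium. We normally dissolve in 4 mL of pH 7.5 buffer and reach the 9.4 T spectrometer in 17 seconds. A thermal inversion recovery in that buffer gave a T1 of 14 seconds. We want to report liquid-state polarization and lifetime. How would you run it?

Keep the glass and change the dissolution medium to ordinary water at pH 13. Your 14 seconds applies inside the spectrometer. Between the magnets, neutral solution relaxes with a T1 indirectly estimated at 2.5 s, and exp(−t/T1) predicts that only about 0.1% would arrive.

Being well above the pKa of 3.35 is not enough. Even pH 8–9, which should show a signal, gives a much shorter lifetime than pH 13. Exchange of protons at the ring nitrogen is suspected.

1. Combine 40 mM Tris, 0.2 g/L EDTA and about 0.15 M NaOH in H2O, and adjust to pH 13. Check that your fluid path tolerates hot alkali, and wear face protection. Avoid D2O, as it fails at neutral pH and can make alkaline results worse.
2. Leave the concentrate free of base so that it does not hydrolyze in storage.
3. Test that the collected liquid is at pH 12–13 and carry it over unchanged. You need no transfer magnet or added protectant.
4. Acquire without neutralizing, looking near 300 ppm. If you later need neutral conditions, mix in pretitrated acid thoroughly at the magnet, at the last moment, and allow for heavy losses.
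5. Fit the decay and calculate 1/T1 = 1/T1obs + ln(cos α)/TR, where α is the flip angle and TR the pulse spacing. Expect roughly 30 s. If it is short, try 8 mL of solvent, which may help for unclear reasons.
6. Record the thermal reference, integrating both nicotinamide and the nicotinate that grows in about 1.8 ppm upfield. Omitting it inflates the polarization. Multiply the enhancement, corrected for gain, scans and flip angle, by the thermal polarization. Something around 10% is a reasonable hope.

This recipe has little replication and has not worked equally well everywhere, so measure signal survival at pH 7.5, 9 and 13 on your system.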